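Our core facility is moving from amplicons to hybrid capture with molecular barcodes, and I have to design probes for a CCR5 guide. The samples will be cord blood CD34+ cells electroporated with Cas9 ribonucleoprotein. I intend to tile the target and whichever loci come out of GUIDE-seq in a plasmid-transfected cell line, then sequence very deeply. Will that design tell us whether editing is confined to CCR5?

You need a wider probe set. Barcodes and depth improve detection at captured loci, but do nothing for a locus without a probe. Ribonucleoprotein can leave indels in CD34+ cells at sites that cell-line GUIDE-seq never reports, even when everything it does report is at background there. Capture inherits that gap just as amplicons do.

Before ordering, run a genome-wide similarity search. COSMID with at most three mismatches in the 19 PAM-proximal positions is one option, and it should add dozens of loci. Tile all of these along with the experimental hits. Do not trim to the best scores, since clean top-ranked sites do not clear the others, and do not drop a locus for being unedited in the cell line. Cover anything unsuitable for probes with an amplicon.

Prepare replicate libraries from cord blood cells edited under your intended conditions, with mock-treated cells from the same cord. Use enough DNA and depth to resolve fractions of a percent. Then score every locus against its own mock, and treat any reproducible excess outside CCR5 as off-target editing.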